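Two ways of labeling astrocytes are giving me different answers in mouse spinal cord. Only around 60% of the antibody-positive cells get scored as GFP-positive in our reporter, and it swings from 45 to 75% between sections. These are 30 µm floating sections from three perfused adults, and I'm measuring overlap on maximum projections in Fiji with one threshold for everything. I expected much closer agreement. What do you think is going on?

My best bet is the scoring. One threshold can't accommodate staining differences between sections, and projections merge cells at different depths. If your antibody is GFAP, it also labels filaments while GFP fills the cell, so pixels overlap poorly.

Take your 45% and 75% sections and count about 100 antibody-positive cells each through the stacks, using DAPI, with GFP hidden until you've marked them. If agreement rises and evens out, score that way.

If clearly GFP-negative astrocytes remain, add anti-GFP (around 1:1000 overnight), since fixation dims native fluorescence. A persisting gap suggests incomplete reporter expression, common in GFAP-driven and inducible lines. Check with Sox9, excluding the central canal.

Count gray and white matter separately for each mouse, because varying proportions could explain the swing.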